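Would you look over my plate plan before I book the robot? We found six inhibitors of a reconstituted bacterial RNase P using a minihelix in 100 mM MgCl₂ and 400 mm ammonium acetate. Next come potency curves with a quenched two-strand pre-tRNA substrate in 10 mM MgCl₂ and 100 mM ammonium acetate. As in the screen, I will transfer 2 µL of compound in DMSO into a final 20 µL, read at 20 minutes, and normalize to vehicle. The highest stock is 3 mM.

The transfer is the part I would change. It gives 10% DMSO, which will probably slow the new reaction substantially and could make it unusable. Tolerance can fall from 30% with a minihelix in high magnesium and salt to roughly 2% with your new substrate and buffer. Setting vehicle wells to 100% would disguise the damage.

1. Run the new reaction without compounds at 0, 0.5, 1, 2, 5 and 10% DMSO. Find the highest level that preserves the solvent-free initial rate. Few assays have been characterized, and some suffer even at 1%.
2. Compare that level with 100 × top dose / stock concentration. Your 300 µM dose would need a 15 mM stock at 2%, or 30 mM at 1%.
3. If you cannot meet the limit, dissolve fresh solid in PEG 200. Try 10% final, confirming solubility and repeating the titration.
4. Choose a new read time within the linear phase, and add solvent-free wells to every plate.
5. Validate hits by denaturing gel, direct binding and substrate displacement, and check for binding to the substrate itself.

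Expect the potencies to differ from those in the screen.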